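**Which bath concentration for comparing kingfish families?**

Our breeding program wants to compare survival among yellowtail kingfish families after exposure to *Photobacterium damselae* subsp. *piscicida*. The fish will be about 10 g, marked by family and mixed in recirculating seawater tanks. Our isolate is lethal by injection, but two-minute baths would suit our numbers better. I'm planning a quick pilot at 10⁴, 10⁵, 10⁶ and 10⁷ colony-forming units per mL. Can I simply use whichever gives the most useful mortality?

**Best answer**

That pilot could have you mistake a chance difference between tanks for the right dose, or decide that all your families are resistant. In intact kingfish of this size, a two-minute bath causes some deaths, but survival is relatively high and there is no consistent dose response across your range. This bacterium doesn't cross skin and mucus well, however lethal it is by needle. Give it entry through a small tail cut and the same baths produce graded mortality, reaching high levels at the top concentrations.

Here is how to do it:

1. Have wounding included in your ethical approval.
2. Draw unvaccinated pilot fish from the cohort you will test.
3. Anesthetize each one, make one 1–2 mm cut on the tail with a scalpel, and bathe it for two minutes.
4. Run your concentration series on those cut fish, and choose the dose from their response.
5. Treat every family identically in the main challenge.

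If cutting isn't acceptable, intraperitoneal injection also gives dose-dependent mortality. Titrate that as well, since low doses can behave unevenly across tanks and a high one can overwhelm even vaccinated fish. With either route you are comparing resistance once the bacterium is past the skin, so you can miss a family's advantage at the surface.

Do keep the families mixed, because that stops tank effects from posing as family effects. Larger, uncut kingfish in recirculating seawater rarely catch this infection from injected tankmates, but you can't assume the same for freshly cut fish. Add some marked, cut fish given a sterile bath to each tank, and test them for the bacterium to watch for spread.

Go ahead with your four concentrations, but run them on tail-cut fish.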